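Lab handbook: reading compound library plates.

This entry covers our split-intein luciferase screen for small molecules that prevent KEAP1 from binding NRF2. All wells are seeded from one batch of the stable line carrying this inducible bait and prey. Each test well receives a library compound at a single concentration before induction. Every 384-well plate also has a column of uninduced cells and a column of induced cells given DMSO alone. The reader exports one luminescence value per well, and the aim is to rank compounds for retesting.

Use standard percent inhibition for these plates. A different treatment is needed when a screen compares many protein pairs with widely varying expression. There, background may not keep pace with the product of the bait and prey tag-only signals, so division overcorrects and a line must be fitted to non-interacting pairs. This screen ranks compounds against a single pair from a single batch of cells. All wells share the same starting background, and the plate controls are sufficient.

1. Inspect a heat map of each plate. Dispensing stripes and evaporation at the edges can resemble inhibition, and they are easiest to recognize before sorting.
2. Calculate the mean of the induced DMSO wells, H, and of the uninduced wells, L. Do this separately for every plate, since substrate age and reading time shift overall brightness.
3. Calculate Z′ = 1 − 3 × (SD of the DMSO wells + SD of the uninduced wells)/(H − L). Aim for at least 0.5 and repeat poor plates. This check matters most, because single wells cannot be trusted when the controls are poorly separated.
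4. Convert each test signal S to percent inhibition, 100 × (H − S)/(H − L). Zero then means no effect, and 100 means a fall to the uninduced level, which makes plates comparable.
5. Rank from greatest inhibition downward, and shortlist wells more than three DMSO standard deviations below H. This keeps most ordinary well-to-well noise off the list.
6. Test shortlisted compounds for effects on viability, protein expression, splicing, and luciferase itself. Each can reduce light without disturbing the interaction.
7. Retest the survivors from fresh stock in a dilution series, scaled to the same two controls. A reproducible dependence on dose is much stronger evidence than one dim well.

Do not give up library wells to a panel of random protein pairs, as none of these calculations requires one.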